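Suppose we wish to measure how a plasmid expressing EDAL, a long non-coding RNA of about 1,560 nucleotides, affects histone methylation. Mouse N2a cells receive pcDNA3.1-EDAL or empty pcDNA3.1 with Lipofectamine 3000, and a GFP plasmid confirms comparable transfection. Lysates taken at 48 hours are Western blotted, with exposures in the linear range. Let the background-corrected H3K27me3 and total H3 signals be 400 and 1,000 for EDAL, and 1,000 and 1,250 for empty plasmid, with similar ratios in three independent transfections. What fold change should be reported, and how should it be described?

Normalising H3K27me3 to total H3 gives 400/1,000 = 0.40 for EDAL and 1,000/1,250 = 0.80 for empty plasmid, a ratio of 0.50.

If this result later proved misleading despite sound controls, the likeliest blind spot would be the comparator. Empty pcDNA3.1 matches the DNA, promoter and lipid exposure, but makes no comparable long transcript, and GFP reports only delivery. Extra RNA of any sequence might therefore be responsible, particularly since the methyltransferase complex PRC2 binds RNA promiscuously. However, one additional transcript would have to halve a bulk histone mark in cells already rich in nuclear RNA, and halve it as an average that includes untransfected cells. That is unlikely to be a generic response. A length-matched unrelated transcript would strengthen a later claim of sequence specificity, but the measured effect of this plasmid does not depend on it.

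The fold change to report is 0.50: at 48 hours, N2a cells transfected with pcDNA3.1-EDAL had about 50% less H3K27me3, normalised to total H3, than empty-vector controls. This twofold reduction in the global mark should be accompanied by the mean and spread of the three transfections.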